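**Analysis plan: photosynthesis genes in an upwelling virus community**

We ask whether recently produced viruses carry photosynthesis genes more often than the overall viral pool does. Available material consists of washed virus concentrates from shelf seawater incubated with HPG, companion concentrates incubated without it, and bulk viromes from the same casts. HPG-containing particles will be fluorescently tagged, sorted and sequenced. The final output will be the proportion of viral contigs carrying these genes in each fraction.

The comparison requires that new virions be detectable. A routine half-hour click can leave many below the sorting threshold, so gene frequencies might describe only the brightest particles.

We will therefore label for six hours in argon-purged solutions containing only 0.1 µM AF647-picolyl-azide, plus 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM sodium ascorbate and 25 mm aminoguanidine, the last two both at 25 millimolar. Tubes will remain shut and dark at room temperature, with little headspace. These conditions keep copper active and can strengthen signal, reduce background and retain sequenceable DNA. Because support for this duration is limited, labeled and control aliquots will also receive 30 minutes, and we will compare separation at identical settings.

Washed, SYBR Gold-stained particles will be held cold and sorted within 12 hours against time-matched no-HPG controls. Sorted particles and unsorted aliquots will undergo the same lysis and multiple displacement amplification. We will assemble at equal depth, annotate viral contigs and calculate the fraction carrying photosynthesis genes. Conclusions will exclude RNA viruses and genomes under 10 kb.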